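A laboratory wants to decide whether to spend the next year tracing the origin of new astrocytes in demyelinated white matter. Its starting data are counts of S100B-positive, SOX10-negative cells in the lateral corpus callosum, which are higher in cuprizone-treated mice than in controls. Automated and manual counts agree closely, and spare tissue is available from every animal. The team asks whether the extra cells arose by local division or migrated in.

**Question 1. What must be established before tracing the extra cells?**

The team must show that there are extra cells. Although S100B labels almost all GFAP-positive cells at the demyelinating midline, it can leave a third or more unlabeled laterally, including in healthy mice. Resident astrocytes that began expressing it would raise the count without dividing or moving. SOX10 exclusion only removes oligodendroglia, and agreement with manual counts only validates scoring. Neither reveals an unstained astrocyte.

**Question 2. How should the team select a marker for the recount?**

It should select by coverage in the lateral callosum under each condition. Spare control and cuprizone sections are co-stained for GFAP, S100B, SOX10 and DAPI, then imaged at one mediolateral position without pooling in midline fields. SOX10-negative cells are tallied as GFAP only (G), S100B only (S) or both (B).

For each group, S100B covers (S+B)/(G+S+B) and GFAP covers (G+B)/(G+S+B). These values are ceilings, since double-negative astrocytes never enter the tally. The team should take the marker that scores high and about equally in both groups. GFAP is the better starting candidate in demyelinated lateral tissue. Evidence on how much S100B misses is sparse, so a borrowed correction factor cannot replace this measurement.

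**Question 3. How should the recount be done, and what would justify the project?**

Because GFAP leaves nuclei unstained, the team should segment nuclei in three dimensions and assess a shell around each. Signal must continue into a soma or emerging processes, so that passing fibers are rejected. Blinded manual counts in both groups test the routine and replace it if it fails.

The result is a count of GFAP-positive astrocytes, which reactivity alone can raise. Tracing becomes well founded if an independent marker, such as locally validated ALDH1L1, also shows an increase.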